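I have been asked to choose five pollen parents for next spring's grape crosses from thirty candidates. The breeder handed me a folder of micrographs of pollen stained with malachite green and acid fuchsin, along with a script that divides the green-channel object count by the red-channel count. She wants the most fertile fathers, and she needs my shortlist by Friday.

These counts arise because every grain registers in red, while stained cytoplasm registers in green. Some vines also have small stained blobs beside viable grains, which add only to green. One counted blob per five viable grains would make a 70% parent score 84%, so I could shortlist the wrong vines.

Before ranking, I will measure grains across candidates, keep red's area floor below the aborted ones, and lift green's to just under the smallest viable one. Then I will inspect what disappears, especially from candidates whose scores fall. Germination will still need its own test.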